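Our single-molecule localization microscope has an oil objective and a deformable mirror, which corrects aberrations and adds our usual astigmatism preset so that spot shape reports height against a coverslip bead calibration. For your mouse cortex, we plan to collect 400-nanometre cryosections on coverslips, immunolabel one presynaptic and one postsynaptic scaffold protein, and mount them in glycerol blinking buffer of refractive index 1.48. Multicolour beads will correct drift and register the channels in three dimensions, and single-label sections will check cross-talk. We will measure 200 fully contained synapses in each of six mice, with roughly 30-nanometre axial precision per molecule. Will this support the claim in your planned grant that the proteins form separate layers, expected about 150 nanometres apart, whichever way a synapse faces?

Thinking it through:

The height calibration comes from beads on glass, while the labelled proteins sit in tissue and buffer, so my first concern is whether spot shape means the same thing in both. Oil and glass have an index near 1.52, against 1.48 for the buffer, a mismatch of under 3 percent. The resulting axial scaling error should be a few percent, or roughly 5 to 10 nanometres on a 150-nanometre gap. Spherical aberration grows with depth, but there is little room for it to build within 400 nanometres of the coverslip. That thickness also fits within the usual astigmatic working range.

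Sectioning will cut through many synapses, and requiring full containment favours small ones and those lying flat. An edge-on disc must fit its whole diameter within the section. Still, many cortical synapses are only 200 to 300 nanometres across, so tilted and edge-on examples should remain among 1,200. Their frequencies may be skewed, but the claim concerns separation at each orientation, which does not require representative frequencies.

Antibodies then displace each fluorophore by perhaps 15 to 20 nanometres. For the hardest case, layers stacked along the optical axis, I combine that with 30-nanometre precision and an assumed 25-nanometre spread within each scaffold. Adding in quadrature gives about 44 nanometres, so the peaks would lie more than three standard deviations apart. Repeated blinks reduce the number of independent observations, but even fifty molecules per layer would locate its centre to about 6 nanometres.

Finally, a colour offset could manufacture a gap, and cross-talk could fill one in. Three-dimensional bead registration and single-label sections address both. A residual offset would also point in a fixed direction, so it could not mimic separation that rotates with the synapse.

I am confident that these measurements can support the grant's claim if the layers are spaced as expected, with six mice providing sound biological replication. Go ahead as planned.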